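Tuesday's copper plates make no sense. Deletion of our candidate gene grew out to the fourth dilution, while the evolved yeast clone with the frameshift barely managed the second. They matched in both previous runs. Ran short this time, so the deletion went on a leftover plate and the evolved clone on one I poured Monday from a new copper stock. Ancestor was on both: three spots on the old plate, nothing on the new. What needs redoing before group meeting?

Redo just that spot assay, with all three strains on the same plate. Your ancestor shows that the new plate was harsher, so Tuesday's deletion and evolved clone can't be compared. Both beat the ancestor on their own plates, which fits your earlier runs.

Most likely the copper stocks differ. Otherwise, the old plate had aged or the medium's pH or composition changed.

1. Start overnight cultures today and check the stock calculation and bottle. Weighing anhydrous copper sulfate using the pentahydrate's formula weight gives about 1.6 times too much copper. Remake it if it's wrong.
2. Pour plates from one batch of medium, adding copper at about 55 °C. Include no copper, the new stock at 0.5, 0.75 and 1 times your usual dose, and the old stock if any remains.
3. Match the ODs and spot your usual dilutions of all three strains on every plate, ideally from two colonies each. Photograph at two and three days.

If the stocks give different results at the same nominal dose, you've found the cause. If they agree, it was plate age or that pour. Compare the mutants at whichever dose gives the ancestor its usual growth.

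If the meeting comes first, show the two earlier runs and say a third is being repeated because of a plate batch difference.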